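This method is for deciding whether reversed forks that are scarce by electron microscopy in BRCA-deficient cells were degraded or rarely formed. The usual approach reads rescue by the MRE11 inhibitor mirin as degradation, but it can indicate degradation where DNA fibers show none. In BRCA1-null ovarian cancer cells given 50 μM cisplatin and, 24 hours later, 150 μM, each for 1 hour, only about a tenth of forks are reversed. Mirin restores reversed forks even though fiber tracts are intact without it. It also cuts the fraction of forks with detectable gaps by more than half.

Reversed forks probably form less often in these cells. In BRCA1-proficient osteosarcoma cells, pre-dosing lowers reversal by about a third, and overexpressing the repriming enzyme PRIMPOL lowers reversal and increases gaps. Mirin may redirect forks from repriming toward reversal. Alternatively, it may protect reversed forks from resection too short for fibers to detect, while separately keeping gaps too small to see.

Before interpreting a rescue, run fibers with and without mirin on your microscopy treatment schedule, and score your micrographs for single-stranded gaps on daughter arms, excluding the junction. If tracts are intact without mirin, first try scoring reversal with and without mirin in identically treated BRCA-proficient cells, including a control without the pre-dose. Low reversal that mirin raises there supports redirection. High reversal unchanged by mirin is inconclusive, because pre-dosing induces little or no PRIMPOL in proficient cells.

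One way to run the fibers is to label with 20 μM IdU for 20 minutes, then 200 μM CldU plus 150 μM cisplatin for 1 hour. Measure IdU tracts on at least 150–200 two-color fibers per condition. One mirin schedule for microscopy is 50 μM for 4 hours, with cisplatin in the last hour.

The mismatch between assays is known in one cisplatin pre-dosed BRCA1-null line. Pre-dosing also abolishes tract shortening in BRCA1- or BRCA2-depleted osteosarcoma cells, and with UVC or hydroxyurea in the BRCA1-null line. In these and other settings, score gaps anyway, and run fibers before committing to extra microscopy.

After a single 150 μM cisplatin dose, the assays agree in the BRCA1-null line: tracts shorten by about 30%, and mirin rescues both tracts and reversed forks. Accept the usual degradation reading when tracts shorten and mirin prevents it. Otherwise, default to reporting reversal as mirin-sensitive without assigning a mechanism.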